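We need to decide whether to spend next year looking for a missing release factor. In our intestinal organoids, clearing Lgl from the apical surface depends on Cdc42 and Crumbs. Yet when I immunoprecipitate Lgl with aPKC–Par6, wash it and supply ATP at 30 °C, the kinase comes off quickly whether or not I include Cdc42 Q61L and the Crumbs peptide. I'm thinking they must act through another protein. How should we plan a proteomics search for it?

Most people would first cool the reaction or add back lysate fractions. Cooling alone won't do, because ATP strips most of the kinase within minutes even at 16 °C. The missing component may simply be ADP. Cellular aPKC probably remains stalled with this product bound until Cdc42 and Crumbs help it leave, whereas your immunoprecipitate likely has mostly vacant pockets.

Before funding proteomics, give the beads 10 µM ADP in Tris-buffered saline with 10 mM MgCl2. Start with 10–15 minutes and keep the ADP present, treating both as conditions to verify. Take a baseline at 16 °C, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and add 100 µM ATP without delay. Measure aPKC/Lgl at 2.5, 5, 10 and 15 minutes, normalize to baseline, and compare early slopes with ATP-only and regulator-only tubes.

Evidence for retained ADP is indirect, so include unloaded beads too. If loading blocks ATP-only release and the regulators rescue it, your original result gives no reason to seek another factor. If the rapid loss persists, extend loading or increase ADP before deciding.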